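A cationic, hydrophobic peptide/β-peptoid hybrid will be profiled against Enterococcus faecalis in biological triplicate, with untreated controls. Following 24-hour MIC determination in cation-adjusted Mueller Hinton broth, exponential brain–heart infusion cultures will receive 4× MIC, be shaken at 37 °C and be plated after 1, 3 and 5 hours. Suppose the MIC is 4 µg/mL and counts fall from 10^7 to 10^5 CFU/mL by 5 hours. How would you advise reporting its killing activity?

The MIC comes from Mueller Hinton broth, whereas killing is measured in brain–heart infusion. Medium components can bind cationic, hydrophobic compounds or alter bacterial susceptibility, so 16 µg/mL may not be exactly four times the MIC in the second broth.

That would matter if the dose had become ineffective, or if the aim were to compare killing across media at equal multiples of the MIC. Neither applies here. Counts fall a hundredfold in a broth that supports vigorous growth, so the dose is clearly active, and the untreated controls share that broth. The measured decline stands whatever the MIC in brain–heart infusion may be, and naming both media is sufficient.

I would report it as follows: "At 16 µg/mL (4× the MIC determined in cation-adjusted Mueller Hinton broth), the compound reduced viable E. faecalis from 10^7 to 10^5 CFU/mL within 5 hours in brain–heart infusion at 37 °C, a 2-log10 (99%) reduction." Plot the starting, 1, 3 and 5 hour counts as mean log10 CFU/mL with the standard deviation of the three replicates, alongside the untreated controls.

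This is substantial killing, but it falls short of the conventional bactericidal threshold of at least 3 log10 (99.9%), which would require 10^4 CFU/mL or fewer. State that the threshold was not reached by 5 hours, without classifying the compound as bacteriostatic, since that distinction is usually made at 24 hours.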